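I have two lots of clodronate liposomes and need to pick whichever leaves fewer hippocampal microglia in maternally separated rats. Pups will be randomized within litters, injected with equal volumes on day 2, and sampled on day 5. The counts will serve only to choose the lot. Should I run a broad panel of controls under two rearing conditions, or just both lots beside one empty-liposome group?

Your reference group gets something that the counted cells engulf, so it may not represent an untouched animal. That matters when an outcome is attributed to one insult although the control treatment may have supplied another. In a stress and memory experiment, empty liposomes can alter newborn microglia and might help create the deficit that clodronate then prevents. Excluding that takes saline and uninjected groups under both rearing conditions.

You, however, are only ranking two lots. The vehicle may well affect your reference pups, but both lots are measured against that same reference, so moving it cannot reverse their order. You are attributing nothing to separation.

Run the three groups. Count matched hippocampal sections blind, compare the lots directly with litter in the analysis, and take the one that leaves fewer cells.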